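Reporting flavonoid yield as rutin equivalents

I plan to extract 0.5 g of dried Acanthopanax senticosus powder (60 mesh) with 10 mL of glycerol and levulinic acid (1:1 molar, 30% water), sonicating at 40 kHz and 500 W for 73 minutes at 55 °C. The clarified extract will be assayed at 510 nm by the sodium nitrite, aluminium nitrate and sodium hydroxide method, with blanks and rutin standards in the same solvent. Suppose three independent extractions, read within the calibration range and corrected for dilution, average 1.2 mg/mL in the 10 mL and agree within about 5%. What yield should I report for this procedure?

Starting with the powder, 60 mesh means particles of about 0.25 mm or less. With water thinning the solvent and 73 minutes of warm sonication, penetration is unlikely to be a major limit. Finer grinding might release a little more, but that would be a different procedure and wouldn't invalidate this yield. Some liquid stays in the pellet at clarification, so using the full 10 mL counts everything dissolved, including that retained portion.

In the assay, levulinic acid consumes some of the hydroxide needed for colour development. Your matched standards account for this, provided they contain the same final amount of solvent as the diluted samples and the mixture ends up alkaline.

The colour also comes from compounds other than flavonoids. This reaction responds to catechol groups, including those of chlorogenic and related caffeoylquinic acids, which occur in Acanthopanax and could contribute substantially. That would matter if you claimed an actual mass of flavonoids, but the result remains valid as an assay response expressed in rutin equivalents.

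The calculation is 1.2 mg/mL × 10 mL ÷ 0.5 g, so report 24 mg rutin equivalents per gram of dried powder, or 2.4% by mass. Add the standard deviation from your three extractions, which would be roughly 1 mg/g if the 5% is a relative standard deviation. State the mesh size and extraction conditions, and name the nitrite–aluminium method, noting that it also detects some non-flavonoid phenolics.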